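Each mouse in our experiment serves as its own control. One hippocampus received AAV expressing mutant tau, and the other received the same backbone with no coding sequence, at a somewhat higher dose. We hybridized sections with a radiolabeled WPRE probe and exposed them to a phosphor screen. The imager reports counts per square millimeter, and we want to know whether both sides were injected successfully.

A quick left-to-right ratio could declare a well-injected control side underdosed. Counts reflect vector genomes multiplied by detectable RNA per genome, so:

count ratio = delivery ratio × RNA-per-genome ratio.

Pairing cancels animal and exposure effects, but the last term belongs to the constructs. Non-coding RNA is probably held in nuclei or degraded sooner, leaving faint puncta, while tau RNA fills cells. The tau side can therefore read higher despite its lower dose and dying neurons. Evidence for this is narrow and supplies no correction factor.

With two unknowns in one equation, delivery needs a separate measurement. Position is one, because even a faint cell marks where vector arrived. The screen cannot resolve cells, so examine emulsion-dipped, counterstained serial sections, using uninjected tissue to distinguish small grain clusters from background. Confirm the two patterns, outline the region containing labeled cells, and divide its area within the hippocampus by total hippocampal area. Faint labeling throughout is consistent with success.

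The other measurement is vector DNA. To claim equal amounts, assay each side in separate mice before degeneration.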